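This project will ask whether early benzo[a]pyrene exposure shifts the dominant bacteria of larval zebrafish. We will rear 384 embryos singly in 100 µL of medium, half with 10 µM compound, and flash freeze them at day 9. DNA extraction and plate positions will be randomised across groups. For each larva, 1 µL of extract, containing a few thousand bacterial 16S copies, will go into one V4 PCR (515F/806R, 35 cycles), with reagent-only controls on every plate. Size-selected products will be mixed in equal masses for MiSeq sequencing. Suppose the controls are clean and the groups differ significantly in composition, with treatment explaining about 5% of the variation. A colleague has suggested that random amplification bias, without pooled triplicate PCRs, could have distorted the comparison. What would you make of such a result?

The signal begins as bacterial DNA in and on each larva. Extraction leaves some behind, particularly from tough cells, but randomisation spreads that loss across both groups. Clean controls argue against substantial reagent contamination.

The next bottleneck is the 1 µL aliquot and the early PCR cycles, where chance matters most. With roughly 3,000 templates, a taxon at 10% contributes about 300 copies, giving a sampling error of roughly 6% of its abundance. Early amplification adds noise of similar or smaller size. A taxon at 0.1% contributes only three copies and may vanish, but the question concerns dominant bacteria. Serious distortion of those would require inputs nearer tens of copies. Moreover, this noise is independent of treatment, so it would slightly dilute a difference instead of creating one. Pooling triplicates would barely help, and would leave systematic primer and 35-cycle biases intact.

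Host DNA also enters the reaction and can yield off-target products. Size selection removes those of different length, and taxonomic filtering removes remaining host reads, at a cost mainly in depth. Equal-mass pooling then discards information on total load, leaving proportions as the final measurement.

The result should therefore be accepted as a modest, exposure-associated shift in the relative composition of the larval bacterial community. About 5% of the variation is credible given the large natural differences among individual larvae, and it is detectable with 192 per group. Single PCRs are adequate here, and there is no reason to repeat the work in triplicate.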